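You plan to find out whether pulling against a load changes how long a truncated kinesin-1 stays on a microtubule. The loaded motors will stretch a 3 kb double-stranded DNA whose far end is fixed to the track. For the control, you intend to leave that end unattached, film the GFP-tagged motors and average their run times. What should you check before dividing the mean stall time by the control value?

The usual control pools every moving spot as unloaded, which can mix two populations. At least one truncated kinesin-1 runs roughly 1.5 times as long with free 3 kb DNA as without it, though that figure is uncertain. The same stalls can therefore look about three times as long as bare runs but only twice as long as DNA-carrying runs. A pooled control gives an answer that depends on how many motors picked up DNA.

To fix this, label the DNA with Cy5 and record both colors in about three independent chambers. Score runs with and without DNA separately in the same movies. Fit both groups with one shared minimum duration. For a single exponential, the fitted mean is the average of the qualifying runs minus that minimum. Bootstrap the ratio of the two means, and collect more runs if its interval is wide.

If the interval sits tightly around 1, use one control. Otherwise, divide the stall duration by each mean and report both ratios.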